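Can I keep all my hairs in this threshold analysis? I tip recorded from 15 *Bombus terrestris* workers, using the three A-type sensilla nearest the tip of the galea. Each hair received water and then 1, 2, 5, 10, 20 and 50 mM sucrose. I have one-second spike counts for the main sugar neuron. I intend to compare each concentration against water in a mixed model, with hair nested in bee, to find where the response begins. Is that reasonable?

Galeal A-type hairs 4–6, counted from the tip, fire more to water than hairs 1–3, with spikes that cannot be sorted from the sugar neuron's. Solutes suppress that firing, so including those hairs makes water a misleading baseline. You recorded only the three nearest the tip, which are the quiet ones, so keep them all and proceed as planned.

Fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` with concentration as a factor. Compare each level with water using Dunnett's adjustment, then give the lowest that is significantly higher, together with the concentration just beneath it.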